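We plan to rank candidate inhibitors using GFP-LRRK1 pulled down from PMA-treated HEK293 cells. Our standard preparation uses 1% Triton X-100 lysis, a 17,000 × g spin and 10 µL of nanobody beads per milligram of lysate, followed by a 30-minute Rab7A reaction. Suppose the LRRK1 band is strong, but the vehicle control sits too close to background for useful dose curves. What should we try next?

Plenty of enzyme with little product would direct me to how the enzyme was handled. Affinity capture selects for a tag, and collects poorly working molecules as readily as healthy ones. A preparation can therefore look excellent after losing much of its activity in the first buffer it meets. In your case, the beads would report intact GFP while the kinase gave you little signal to inhibit. You might transfect more cells, or abandon a workable assay, without touching the problem.

I would change the detergent first. LRRK1 taken from 1% Triton lysates has low activity despite normal recovery, and 0.3% CHAPS or 1% digitonin brings it nearer the recombinant level. The idea that Triton breaks up an active multimer is only a proposal, and there are too few data to promise a particular gain.

Split a batch of stimulated cells between Triton and 0.3% CHAPS, the cheaper substitute, and leave Triton out of every wash. Assay both without compounds, alongside recombinant and kinase-inactive LRRK1. CHAPS should give more phosphorylation per unit of kinase and a wider margin over background. If it does, use it for all the curves. When you later test hits by blotting cellular phospho-Rab7A, return to Triton throughout, since the gentler detergents recover only around half as much of that protein.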